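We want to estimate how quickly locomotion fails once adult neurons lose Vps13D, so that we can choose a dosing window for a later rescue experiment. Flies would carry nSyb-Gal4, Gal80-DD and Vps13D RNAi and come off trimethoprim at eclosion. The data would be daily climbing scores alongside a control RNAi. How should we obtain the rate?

At age t, the deficit relative to controls is D(t) = D₀ + A(t), where D₀ is developmental and A(t) accrues afterward. Dividing by t therefore inflates the adult rate by D₀/t.

Trimethoprim at 25°C leaves D₀ large, because Gal80-DD only partly represses this driver. Shrink it by rearing on 1 mM trimethoprim at 18°C until eclosion, then induce on plain food at 25°C. Measure day-1 climbing and, since behavior misses faint leak, larval mitochondrial size. Choose your dosing window from the decline after day 1, using [D(t) − D(1)]/(t − 1).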